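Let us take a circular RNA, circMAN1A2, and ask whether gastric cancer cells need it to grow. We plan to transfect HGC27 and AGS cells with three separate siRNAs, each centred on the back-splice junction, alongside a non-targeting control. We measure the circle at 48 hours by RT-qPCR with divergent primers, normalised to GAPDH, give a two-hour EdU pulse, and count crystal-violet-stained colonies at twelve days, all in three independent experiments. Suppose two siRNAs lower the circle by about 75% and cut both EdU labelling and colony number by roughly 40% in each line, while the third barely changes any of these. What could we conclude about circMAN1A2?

Let's draw the junction and ask what else our siRNAs can touch. Each half of the target also occurs in linear MAN1A2 mRNA, and divergent primers would not show us its loss. However, a centred siRNA pairs with only about ten consecutive bases of that message, whereas efficient Argonaute cleavage needs pairing through and beyond the centre of the guide. To explain our result, both active siRNAs would have to deplete the message substantially through these half-matches, and that loss would itself have to slow growth. That is unlikely, particularly as the third siRNA has similar half-matches and does nothing.

Next, we can ask whether the guides repress unrelated genes through their seeds. Junction siRNAs necessarily overlap, so they are not fully independent, but shifting by even a few bases changes the seed and most of its targets. Provided our two seeds differ, we would need separate accidents producing similar effects in both lines, with both happening to track circle depletion.

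Then we have the handling. Transfection reagent and duplex RNA can stress cells, but the non-targeting control and inactive siRNA get the same treatment. EdU exposure is brief and equal across groups, and crystal violet goes on after growth has finished. GAPDH would have to rise fourfold to fake our knockdown. The siRNA will fade before day twelve, but that would tend to understate the colony effect.

So we can reasonably conclude that circMAN1A2 supports proliferation and colony formation in HGC27 and AGS cells, with roughly 75% depletion costing about 40% in each assay. The third siRNA strengthens that reading, because it leaves both the circle and growth intact. We have not shown an absolute requirement or a mechanism. Measuring linear MAN1A2 in the same RNA, with primers outside the circularised exons, is a cheap confirmation, and we should expect it to be essentially unchanged.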